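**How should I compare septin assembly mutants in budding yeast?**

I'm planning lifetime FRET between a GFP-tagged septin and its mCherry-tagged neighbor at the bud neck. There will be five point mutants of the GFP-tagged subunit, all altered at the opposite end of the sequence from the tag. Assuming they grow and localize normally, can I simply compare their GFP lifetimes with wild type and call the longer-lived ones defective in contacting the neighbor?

**Best answer**

A lifetime measured with an acceptor present depends on two things: how long that donor would have lived anyway, and how much transfer shortens it. Your comparison treats the first as identical in all six strains.

It need not be. A fusion carrying a single substitution far from its tag can have an acceptor-free lifetime that differs from wild type by the full size of a FRET signal, with localization and function intact. Whether that extends to your septins is something to check at the microscope.

Say wild type went from 2.3 ns alone to 2.0 ns with acceptor, and a mutant went from 2.65 to 2.3 ns. Both would have about 13% FRET. You would nevertheless call the mutant defective, and a wild-type GFP-only control would seem to back you up by giving it zero efficiency. An offset the other way could disguise a real defect.

You can avoid both mistakes as follows.

1. Make a matched pair of strains for wild type and each mutant. Both carry exactly the same GFP construct, but only one has mCherry on the neighbor. Grow and image the pair together in every session.
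2. Measure roughly ten bud necks in each GFP-only strain, keeping the cell-cycle stage and acquisition settings the same throughout. One reference will do only if these lifetimes agree much more closely than the FRET change you care about.
3. Work out E = 1 − τDA/τD within each pair, where τDA is the amplitude-weighted lifetime with mCherry and τD is the amplitude-weighted lifetime without it. If your software fits complete decays against a reference, load the matching GFP-only decay. Don't wait for negative efficiencies to warn you, since a wrong reference can give perfectly reasonable numbers.
4. If a GFP-only strain stands out, collect its emission spectrum. Adjust intensity-based FRET for any spectral change, and recheck the Förster radius before quoting distances.

Build the six GFP-only strains now, and decide which mutants have lost contact from their paired efficiencies.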